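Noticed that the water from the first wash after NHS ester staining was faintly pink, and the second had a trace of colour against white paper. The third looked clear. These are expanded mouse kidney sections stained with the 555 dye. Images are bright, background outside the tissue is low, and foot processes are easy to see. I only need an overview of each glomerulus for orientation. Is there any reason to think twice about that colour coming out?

No, that is just unbound dye washing out, as it should. NHS ester is used in excess, and some hydrolyses before it can react, while the dye that has coupled to the tissue is covalently attached and stays put. Washes fading to clear, bright tissue and low background show that both staining and washing worked.

Keep the same protocol and go ahead with your overviews. A 10x or 20x objective, tiled if needed, should be plenty for orientation.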